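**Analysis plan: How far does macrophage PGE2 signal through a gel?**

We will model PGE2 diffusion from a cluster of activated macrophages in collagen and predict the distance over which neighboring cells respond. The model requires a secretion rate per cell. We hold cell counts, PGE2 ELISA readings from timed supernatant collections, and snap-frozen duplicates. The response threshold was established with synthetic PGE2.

**Primary measurement.** Secretion rates will come from isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS). ELISA can overstate PGE2 in these supernatants, probably by detecting related cyclooxygenase products. That would inflate the source while leaving the threshold unchanged, exaggerating the predicted distance.

**Quantification.** Each 1 mL duplicate will receive 2.5 ng PGE2-d4 before extraction. Authentic standards must confirm chromatographic separation from PGD2, which shares PGE2's transition. We will convert PGE2/PGE2-d4 area ratios to nanograms using same-run calibration and divide by sample volume. Blanks and known spikes will accompany each batch. Net secretion will equal the concentration increase multiplied by culture volume, divided by cell number and elapsed time.

**Assay agreement.** Because the discrepancy is not found consistently across laboratories, we will calculate ELISA/LC-MS/MS for every pair. Only ratios near one will justify using kit concentrations under these conditions.

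**Contingency.** Without LC-MS/MS, we will report immunoreactive prostaglandins, present the distance as a probable upper estimate, and rerun the model with threefold reductions in secretion spanning a hundredfold range.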